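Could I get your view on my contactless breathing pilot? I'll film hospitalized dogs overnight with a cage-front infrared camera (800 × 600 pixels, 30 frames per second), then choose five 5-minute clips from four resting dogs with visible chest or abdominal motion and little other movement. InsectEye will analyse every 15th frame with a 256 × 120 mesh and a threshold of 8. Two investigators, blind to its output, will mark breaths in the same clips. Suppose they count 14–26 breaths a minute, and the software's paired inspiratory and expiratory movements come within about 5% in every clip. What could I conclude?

Analysing every 15th frame gives two samples a second, so the first question is whether breaths could be missed. At 26 breaths a minute, a cycle lasts about 2.3 seconds and receives between four and five samples, while at 14 it receives nearly nine. That is enough to resolve inspiration and expiration. Aliasing would begin at 60 breaths a minute, with counting probably deteriorating somewhat earlier, but the investigators' counts place these clips well below that. Pairing the movements also avoids counting each breath twice.

Unrelated movement could add false breaths that offset missed ones. However, these clips contain little other motion, and chance cancellation to within 5% in all five, each containing 70–130 breaths, is unlikely. Comparing detections with the investigators' marks would confirm this using data already collected.

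The result would support the conclusion that, with these settings, the system estimates breathing rate to within about 5% of human video counts in selected clips of resting dogs breathing 14–26 times a minute. That is a successful feasibility pilot in four dogs. Performance during panting, rapid breathing, movement or obscured views, and the usable fraction of a whole night, would be questions for the next study.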